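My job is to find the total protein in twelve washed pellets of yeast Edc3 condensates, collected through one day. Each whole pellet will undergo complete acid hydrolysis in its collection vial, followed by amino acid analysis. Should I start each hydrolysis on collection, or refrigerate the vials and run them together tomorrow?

Batching means a wait, during which samples can drift from their original state. Mouse blood on ice loses plasma arginine that way, probably to an enzyme. Edc3 condensates, already resistant to salt and glycerol, need more arginine to dissolve after a day, probably because they rearrange. Anyone wanting soluble protein should therefore add it early.

But ageing misleads only if the measurement distinguishes the early form from the late one. Hydrolysis reduces droplets and fibrils to the same amino acids, and nothing leaves the vial beforehand. My pellets may well harden, but their totals can't change. I'll refrigerate them and hydrolyse all twelve tomorrow.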